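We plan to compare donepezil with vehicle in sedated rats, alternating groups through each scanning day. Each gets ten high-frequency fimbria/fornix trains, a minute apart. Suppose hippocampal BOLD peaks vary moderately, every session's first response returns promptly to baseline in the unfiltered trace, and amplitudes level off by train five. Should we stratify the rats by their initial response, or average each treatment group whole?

Scanner drift would be most people's concern, but alternating the groups spreads it across both.

Whole-group averaging goes wrong when it blends distinct response states, because an uneven blend can imitate a treatment effect. This stimulation often creates such states. About half of rats ordinarily show a prolonged first hippocampal response, probably from afterdischarges, and respond differently to late trains, so sessions are classified first and treatments compared within a class.

That problem needs both kinds of session, though, and in the case you describe every first response is brief, with no filter to hide a long one. Stratifying would draw an arbitrary line through a single population.

Average each group whole. Express responses as percent change from the preceding 12 seconds, take each rat's mean over trains five to ten, and compare donepezil with vehicle directly.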